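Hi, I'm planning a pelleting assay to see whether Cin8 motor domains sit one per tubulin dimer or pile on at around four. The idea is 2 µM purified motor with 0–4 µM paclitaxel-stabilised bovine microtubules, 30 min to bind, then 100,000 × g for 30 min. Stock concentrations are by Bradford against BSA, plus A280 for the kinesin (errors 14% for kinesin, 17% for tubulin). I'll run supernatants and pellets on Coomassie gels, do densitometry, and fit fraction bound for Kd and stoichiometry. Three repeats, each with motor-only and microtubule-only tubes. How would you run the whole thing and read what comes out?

Run it as planned, since it should readily separate one motor per dimer from four. With tight binding, the motor will be almost fully pelleted by about 0.5 µM tubulin if four bind, but only by about 2 µM if one does.

Your concentration errors do carry straight into the stoichiometry, but together they come to roughly 22%. That means about 1.0 ± 0.2 versus 4.0 ± 0.9, so they won't confuse the two, although three versus four would stay unresolved.

Pre-spin the motor, keep paclitaxel and nucleotide constant, and spin at room temperature. Try 0, 0.125, 0.25, 0.5, 0.75, 1, 1.5, 2, 3 and 4 µM tubulin. Load equivalent amounts of supernatant and pellet within Coomassie's linear range, calculate pellet/(pellet + supernatant), and correct for motor pelleting alone. The microtubule-only tubes tell you how much tubulin actually sediments.

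Fit the quadratic binding equation with sites equal to n times polymerised tubulin, because free motor is depleted. If the curve breaks sharply, report n and give Kd as an upper limit.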